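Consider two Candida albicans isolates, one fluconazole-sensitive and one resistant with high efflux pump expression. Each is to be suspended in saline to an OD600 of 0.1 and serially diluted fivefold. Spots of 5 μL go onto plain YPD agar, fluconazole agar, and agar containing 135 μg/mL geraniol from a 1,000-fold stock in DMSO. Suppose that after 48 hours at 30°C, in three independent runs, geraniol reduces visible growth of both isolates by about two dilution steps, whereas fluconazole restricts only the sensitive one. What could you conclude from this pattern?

Each spot receives fivefold fewer cells than the last, so losing two steps means that roughly 25 times more inoculum is needed for comparable visible growth. The geraniol plates also contain DMSO, but a 1,000-fold dilution leaves only 0.1%, well below the few percent needed to slow Candida appreciably. The inhibition can be credited to geraniol.

Geraniol at 135 μg/mL therefore inhibits both isolates to a similar degree, while the fluconazole plates confirm their expected difference in susceptibility. The resistant isolate's high pump expression gives it no detectable protection at this dose. This fits geraniol being a poor substrate for those pumps, although spotting alone does not measure transport or distinguish killing from slowed growth.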